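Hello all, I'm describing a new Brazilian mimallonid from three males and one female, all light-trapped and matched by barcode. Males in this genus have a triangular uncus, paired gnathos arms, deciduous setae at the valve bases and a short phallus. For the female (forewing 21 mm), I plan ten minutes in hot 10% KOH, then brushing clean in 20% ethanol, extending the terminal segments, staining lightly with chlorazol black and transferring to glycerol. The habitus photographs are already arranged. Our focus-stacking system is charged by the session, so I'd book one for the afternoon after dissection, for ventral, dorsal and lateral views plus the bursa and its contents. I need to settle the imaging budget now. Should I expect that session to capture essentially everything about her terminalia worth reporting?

My first concern is whether the preparation will preserve her anatomy. Ten minutes in hot KOH is ordinary for a moth with a 21 mm forewing, light chlorazol staining should reveal the membranes, and glycerol allows repositioning. Time looks adequate too: assuming twenty to thirty minutes per stack, five stacks take about two hours. A spermatophore may partly digest, but cuticular material inside the bursa should survive.

That accounts only for what is still there by the afternoon, though. The males have deciduous setae at the valve bases, which press against the female during mating. She was light-trapped, so she may well have mated, and any shed setae could be lodged around her ostium or in the folds between the retracted terminal segments. I can't tell whether this species transfers them, but nothing given excludes it, and their placement would be worth reporting as evidence of what they do.

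Would they last until imaging? Being cuticular, they should withstand the KOH. But they would have no sockets holding them to her, and brushing firm enough to remove her own attached scales is more than enough to remove them. Extending the segments would open any folds that held them. They could look like ordinary debris, and finding them in the dish afterwards would not recover their position. Habitus photographs are unlikely to resolve this, and the bursa images would cover only what lies inside.

A second paid session seems excessive for something that may be absent. On the other hand, perhaps fifteen minutes at the dissecting microscope is trivial against an irreversible loss from the only female.

So I'd budget for one session, confident that it will cover her own morphology, but I wouldn't count on it capturing everything reportable. I'd inspect and photograph the terminalia through the dissecting microscope, even with a phone, before KOH and again as the folds first open, before any brushing. If foreign-looking setae appear, I'd save them in a microvial for comparison with the males.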